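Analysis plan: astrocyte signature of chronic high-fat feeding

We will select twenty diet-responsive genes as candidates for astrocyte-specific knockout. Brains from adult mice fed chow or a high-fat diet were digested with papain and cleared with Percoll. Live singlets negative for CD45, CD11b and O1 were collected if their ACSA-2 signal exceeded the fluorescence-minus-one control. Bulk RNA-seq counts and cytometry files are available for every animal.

The usual first move is to rank genes by differential expression between diets. That could nominate genes astrocytes barely express, because this gate admits ACSA-2-intermediate events carrying both neuronal and endothelial RNA. The exclusion antibodies target neither source. Although few adult neurons survive digestion, fragments without nuclei can pass as live singlets.

Selection will therefore proceed as follows.

1. We will separate high and intermediate events in each cytometry file, guided by their distinct forward and side scatter.
2. We will calculate intermediate events divided by all collected events for each mouse.
3. We will plot that fraction against diet and against log2 transcripts per million for neuronal markers (Snap25, Syt1, Tubb3) and endothelial markers (Pecam1, Tie1).
4. If it tracks diet or these markers, neuronal and vascular candidates will be withheld until confirmed in fresh ACSA-2-high-only sorts, where both signals should be very low.

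Evidence for this bias rests on limited markers, so pilot qPCR will establish its size here. We will also check whether diet dims astrocyte staining, since strict gating could then discard real astrocytes.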